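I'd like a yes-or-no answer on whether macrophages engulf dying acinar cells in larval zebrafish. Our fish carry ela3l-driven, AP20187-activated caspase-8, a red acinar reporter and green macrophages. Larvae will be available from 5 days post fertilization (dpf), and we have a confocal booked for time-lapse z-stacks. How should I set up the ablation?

Many would worry about confusing overlap with engulfment, but your z-stacks can place a fragment inside a cell.

You will be killing cells in an expanding population, where some tend to escape and keep the tissue going. Incomplete removal possibly explains why mice stripped of most neutrophils still degrade certain implants. Acinar tissue is proliferating fast at 5–7 dpf, so ablation then leaves about 6% and allows early regrowth. Studies needing complete loss should therefore treat at 7–9 dpf.

Survivors mislead when the conclusion rests on their absence, though. Yours rests on the fate of the cells that die, and a living remnant cannot undo an engulfment you have filmed. Go ahead at 5 dpf with 5 µM AP20187 for 48 hours, alongside vehicle controls. Image during exposure and for two days afterwards, while clearance continues, and score red fragments being taken into green cells.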